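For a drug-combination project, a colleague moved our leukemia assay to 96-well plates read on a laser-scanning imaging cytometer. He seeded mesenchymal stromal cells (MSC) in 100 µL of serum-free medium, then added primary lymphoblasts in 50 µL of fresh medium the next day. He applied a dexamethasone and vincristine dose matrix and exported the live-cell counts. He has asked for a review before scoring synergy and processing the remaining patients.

Topping up feeders with leukemia cells in fresh medium is the standard approach, but it can cause the stromal sheet to pull away and bundle both cell types into clumps. A scanning cytometer still has to distinguish individual cells. Scanning the whole well will not resolve a dense aggregate, and miscounts across a dose matrix can look like synergy or antagonism.

He should first open the coculture images and look for gaps and aggregates. He should also examine vehicle wells for depleted MSC counts and poor replicate agreement. If the layers held, this run can be analyzed. If they detached strongly, it needs repeating.

Whatever he finds, he should use conditioned medium for all remaining patients, because one good run does not predict the next.

1. He should set up extra MSC dishes in growth medium about six days before the thaw.
2. With three days to go and the dishes near 70% confluence, he should rinse them with PBS and feed them serum-free assay medium.
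3. With one day to go, he should plate washed MSC in 100 µL of fresh assay medium per well.
4. At the thaw, he should harvest and centrifuge the dish medium, then take up the lymphoblasts directly in the undiluted supernatant. The density per mL is the desired number per well divided by 0.05.
5. He should gently add 50 µL to the existing 100 µL, so that a third of the final volume is conditioned.
6. After 24 hours, he should inspect the layers and add the drugs in minimal volume. He should scan and inspect again 72 hours later.

This reduces detachment without eliminating it. Support for the method is modest, and these volumes are an extrapolation from smaller wells. He should titrate cell numbers for continuous stroma and distinct nuclei, then compare both media on several samples. Wherever both layers stay attached, final viability and single-drug potencies should differ no more than ordinary repeats do.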